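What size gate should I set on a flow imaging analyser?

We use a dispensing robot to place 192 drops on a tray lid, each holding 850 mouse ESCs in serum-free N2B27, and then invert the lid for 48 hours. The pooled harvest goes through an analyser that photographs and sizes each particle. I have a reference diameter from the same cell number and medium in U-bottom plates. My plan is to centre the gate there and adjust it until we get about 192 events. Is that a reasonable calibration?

That gate would probably reject much of your real sample. Round-bottomed wells bring cells in N2B27 together into one aggregate, whereas hanging drops at this density tend to leave them in multiple unequal ones. Robotic dispensing does not make a drop behave like a well, so neither your reference diameter nor your target count applies.

Calibrate against the undisturbed lid. Image around ten drops shortly before harvest, count all aggregates, and find the mean per drop, k. Predict 192 × k × fraction recovered events. Set the lower gate beneath the smallest real aggregates in those pictures, and use the particle images to distinguish debris. As a rough guide, equal spheres would have k^(-1/3) times your reference diameter, but yours will vary.

Report the whole distribution alongside the counts per drop. If the analyser finds far fewer than predicted, investigate handling loss, fusion and the gate, even when it reads exactly 192. There is only sparse, qualitative evidence on aggregate numbers in these drops, which is why your own lid must supply k.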